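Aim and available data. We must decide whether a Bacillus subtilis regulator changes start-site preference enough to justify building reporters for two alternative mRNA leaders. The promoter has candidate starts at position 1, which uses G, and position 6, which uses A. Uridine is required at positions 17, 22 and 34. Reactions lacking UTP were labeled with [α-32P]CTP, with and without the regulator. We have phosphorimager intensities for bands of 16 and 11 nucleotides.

Planned analysis

1. We will first identify the 5′ ends in the 16-nucleotide band, using [γ-32P]ATP as the sole label, with and without regulator. Misincorporation or contaminating UTP can let RNA from position 6 pass 17 and stop at 22, matching the upstream product exactly. A regulator that merely increased this leak would appear to switch starts. ATP label in the 16-mer will demonstrate read-through. Separate [γ-32P]GTP reactions will test upstream initiation, although a positive result cannot exclude a mixture. We will skip phosphatase and include inactive-polymerase controls for label transfer by kinases.

2. We will compare all bands with the predicted lengths, calculated as stop minus start. These are 16, 21 and 33 upstream, and 11, 16 and 28 downstream.

3. A reaction with all four nucleotides will run alongside. Short bands unaffected by omission suggest abortive products. Omission bands above 16 reveal leakage, but their absence does not exclude it.

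4. For each condition, r will be the 16-mer/11-mer signal ratio with γ-labeled ATP. From identically run body-labeled reactions, S will be the 11-mer signal per labeled phosphate, and L the 16-mer signal. Downstream RNA is D = S(1 + r). Upstream RNA is U = (L − rSn)/m, where n and m count labeled phosphates in the read-through and upstream 16-mers. The upstream share is U/(U + D), assuming negligible further read-through and similar turnover.

5. We will try purer nucleotides and shorter incubations, which should reduce any read-through contribution. We do not know this enzyme's leak rate.

6. Reporter construction will proceed if the corrected share shifts by more than replicate variation. Without 5′-end evidence, we will report each share as zero to its apparent value and defer the decision. Missing GTP signal will not rule out upstream initiation in cells, since the label may be too dilute or a factor may be absent.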